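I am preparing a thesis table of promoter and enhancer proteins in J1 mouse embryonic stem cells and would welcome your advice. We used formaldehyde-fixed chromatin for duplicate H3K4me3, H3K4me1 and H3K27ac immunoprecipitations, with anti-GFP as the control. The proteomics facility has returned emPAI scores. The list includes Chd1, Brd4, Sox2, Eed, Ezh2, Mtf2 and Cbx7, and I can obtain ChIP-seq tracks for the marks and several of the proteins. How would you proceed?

Begin by annotating complex membership, because your Polycomb proteins are the likeliest source of a wrong conclusion. Eed, Ezh2 and Mtf2 belong to PRC2, and Cbx7 belongs to PRC1.

A pulldown registers the marks wherever a protein lies, including far from its peak summit. Polycomb domains reach well beyond the weakly active promoters they surround, into chromatin where H3K4me3 and H3K4me1 are comparably low. The two scores should therefore be almost level, and a slight H3K4me1 excess can put PRC2 among your enhancer proteins. Seeing all three subunits do this in both duplicates would not validate it, as they occupy the same domains.

First, average the duplicates and require at least fivefold enrichment over anti-GFP.

Second, provisionally call each protein promoter-preferring if H3K4me3 is higher and enhancer-preferring if H3K4me1 is higher. Print the H3K4me3/H3K4me1 ratio alongside.

Third, flag every PRC1 and PRC2 member as unreliable, even if Cbx7 comes out on the promoter side. Footnote their enhancer calls as possible occupancy around repressed promoters. List other nearly level proteins as ambiguous, since level scores do not establish binding at both elements.

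Fourth, calculate emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)] for well-detected proteins, meaning emPAI of about 0.1 upward. This crudely orders the bound regions by activity. A low result with level scores is compatible with repressed promoters, but cannot settle the matter.

Fifth, correlate each available protein track with each mark in genomic bins. Examine both marks over entire domains, including several flanking kilobases. Use the margins of the incorrect calls to fix your near-tie threshold, and tabulate accuracy per class both with Polycomb and without it.

Please give that last step time. The expectation rests on one stem cell line fixed with DSG as well as formaldehyde, so your protocol may behave differently. Whether other proteins that spread around weak promoters share the bias is untested.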